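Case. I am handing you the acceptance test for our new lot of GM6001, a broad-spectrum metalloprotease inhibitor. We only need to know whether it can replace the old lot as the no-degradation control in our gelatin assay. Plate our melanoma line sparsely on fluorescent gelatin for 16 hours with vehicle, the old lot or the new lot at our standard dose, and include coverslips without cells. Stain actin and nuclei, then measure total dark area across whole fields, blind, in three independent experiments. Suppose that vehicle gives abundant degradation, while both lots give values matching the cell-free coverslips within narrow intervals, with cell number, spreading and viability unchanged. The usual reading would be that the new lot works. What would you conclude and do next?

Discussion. Dark gelatin is a useful readout when it reflects proteolysis by cells that are present and healthy, so let's see whether the new lot could look clean for some other reason. Killing or detaching the cells would do it, as might stopping them from spreading. But number, spreading and viability are unchanged, and abundant degradation with vehicle shows that these cells and this gelatin can give a signal.

Could the measurement be missing degradation? Scoring only beneath cells can miss holes left behind as they move over 16 hours, but you measure whole fields. Sparse plating could dilute a small signal, yet the same density gives plenty with vehicle, and your intervals are narrow. Scratches and uneven coating are represented by the cell-free coverslips. Cells can also pull gelatin aside or digest it with proteases that GM6001 doesn't inhibit, but either would add dark area, and there is no detectable excess to explain.

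The more serious thought is that both lots sit at the floor of the assay. If the standard dose is well above what is needed, a somewhat weaker lot would look identical, so we cannot say that their potencies match. Does that affect your decision, though? You need it to abolish degradation at this dose, in this line, over this period, and that is exactly what was tested. A dilution series would answer a question you aren't asking. Similarly, this doesn't establish chemical purity or selectivity, but the reagent's job is to provide a no-degradation baseline with healthy cells, and it behaves like the old lot in both respects.

With blind measurement and agreement across three independent experiments, I'm confident the usual reading holds. I would conclude that the new lot can replace the old one as the control in this assay, record it as accepted, and start using it at the standard dose without further testing.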